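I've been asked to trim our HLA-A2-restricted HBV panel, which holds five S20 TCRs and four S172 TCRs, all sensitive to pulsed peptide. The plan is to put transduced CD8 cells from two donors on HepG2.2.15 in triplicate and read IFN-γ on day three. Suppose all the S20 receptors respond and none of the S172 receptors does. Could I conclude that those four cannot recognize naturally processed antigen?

That would be a whole group failing together on one shared test material. Whenever that happens, the material is as much a suspect as the candidates. A cell can display one fragment of a protein adequately and another too sparsely to trigger anything.

Would my controls tell me? Pulsing skips processing altogether. The S20 responses would show that envelope is made, but say nothing about how much S172 reaches the surface. So I could lose every receptor against that epitope to a false negative.

This is a known behaviour of S172. A TCR can miss HepG2.2.15 and still recognize S-transfected HeLa and infected HepaRG, both given HLA-A2, as well as envelope-rich HepG2-SML. Scarce antigen plus modest avidity may explain it, though the evidence is thin and cell background could also matter.

All I could conclude, then, is that these four don't respond to this line, which is no ground for rejection. I'll vary antigen level and background in the first run, adding HepG2-SML and HLA-A2 HeLa transiently transfected with full-length, epitope-matched S, plus antigen-negative HepG2 and HLA-A2 HeLa. I'll titrate TCR-positive cells from 1:1 to 1:50 and read both viability and IFN-γ. If all four fail everywhere, I'll raise expression and try another background. I'll drop one for nonrecognition only where another S172 TCR responds specifically.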